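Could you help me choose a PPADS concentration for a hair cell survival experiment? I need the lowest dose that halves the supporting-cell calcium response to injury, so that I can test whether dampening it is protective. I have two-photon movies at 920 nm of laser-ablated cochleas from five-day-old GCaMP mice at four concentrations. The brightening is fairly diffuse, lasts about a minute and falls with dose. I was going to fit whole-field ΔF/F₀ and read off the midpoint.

A quick fit could give you the dose that halves brightening without halving the calcium signal. Cochlear epithelium lacking GCaMP can also brighten for about a minute after injury, and PPADS reduces that too. Your curve may blend the two.

First, repeat the series in several indicator-negative littermates, keeping age, turn, depth, power, gain and lesion size the same. This signal comes and goes, and no established correction factor exists.

In both genotypes, pair a drug-free lesion with a treated lesion at a fresh site in each cochlea. Include untreated pairs to reveal order effects.

Next, outline cells confirmed by GFP staining, subtract a quiet background region, and calculate ΔF from the mean of the 30 seconds before ablation. Use ΔF across genotypes, as low baselines magnify ΔF/F₀.

Fit your curve to those cells once their response, and its reduction by PPADS, clearly exceed those in negative tissue. If the genotypes look alike, these movies cannot set a calcium-blocking dose or link any later protection to calcium.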